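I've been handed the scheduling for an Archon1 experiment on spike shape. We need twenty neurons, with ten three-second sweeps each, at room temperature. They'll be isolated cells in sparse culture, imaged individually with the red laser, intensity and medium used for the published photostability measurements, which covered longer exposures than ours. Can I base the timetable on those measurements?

I'm borrowing a stability figure, which goes wrong if my detector collects changing light that the original measurement didn't. In tissue-matrix gels, for instance, the matrix's own glow falls once the crosslinking reagents go in, masking the rise being measured. Something similar may explain why lamp-lit Archon1 slices drift by several percent per sweep despite the indicator's reputation.

But that discrepancy comes with averaging weakly excited tissue. I'll have single cells under strong red laser light, the very conditions in which the reputation was earned.

So the published figure is the right one to plan with. I'll allow thirty seconds of illumination per neuron, use the usual background subtraction and prestimulus baseline, and book the rig according to how quickly I can find healthy cells.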